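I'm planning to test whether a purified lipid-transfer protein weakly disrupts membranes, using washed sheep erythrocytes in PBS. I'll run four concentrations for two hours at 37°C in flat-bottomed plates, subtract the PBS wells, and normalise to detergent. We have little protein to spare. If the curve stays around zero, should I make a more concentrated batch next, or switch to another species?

Before either, look at what you're subtracting. A flat difference can mean that the control has already moved in the direction you expected of the treatment. Mouse geneticists see this in an Atf4 line where the DNA inserted to permit gene deletion disables the gene by itself. Deletion then seems to do nothing, because the controls are already deficient.

Your PBS wells may likewise be damaged already. Washed red cells can lyse without protein around them, and adding protein can protect them, probably by coating surfaces and membranes. Yours could be replacing that background with its own weak lysis. The evidence is thin, so treat this as something to check in sheep cells.

A curve level with PBS wouldn't establish inactivity. Repeat it with bovine serum albumin (BSA) in the same buffer, matched in molarity at each concentration, or better, include those wells from the outset. If PBS reads above BSA, your original zero was too high. Subtract each dose's BSA value from both test and detergent readings before dividing, and confirm any dose-dependent excess against a second inert protein.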